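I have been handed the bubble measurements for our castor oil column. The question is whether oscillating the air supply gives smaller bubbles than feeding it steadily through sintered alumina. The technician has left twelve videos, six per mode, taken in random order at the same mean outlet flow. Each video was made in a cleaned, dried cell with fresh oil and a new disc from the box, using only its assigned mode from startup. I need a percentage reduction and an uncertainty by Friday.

Before I average anything, does the shuffled order matter? Castor oil is viscous and wets alumina. In that sort of system, a diffuser that has seen oscillation can go on making smaller bubbles under steady flow for half an hour, or possibly until it is dried. The likely reason is that reverse pulses pull liquid into its pores. If these videos shared a disc, I could trust only the steady ones taken before its first oscillation, and including the others would understate the benefit.

But every video had its own new disc and fresh fill, and the steady discs were never oscillated. Nothing could pass from one run to the next. Randomizing was the right choice, since it spreads any drift in room temperature across both modes.

I will use all twelve videos and find the number-mean diameter for each. Averaging the six steady values gives S, and averaging the six oscillatory values gives O. I will report 100 × (1 − O/S), with an uncertainty based on the scatter between runs, which already includes differences between discs.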